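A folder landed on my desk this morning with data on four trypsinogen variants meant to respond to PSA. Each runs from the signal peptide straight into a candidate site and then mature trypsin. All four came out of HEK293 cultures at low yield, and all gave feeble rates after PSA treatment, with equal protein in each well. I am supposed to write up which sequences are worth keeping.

A quick report would condemn four sequences for what may be one shared construction fault. Every variant has lost trypsinogen's acidic propeptide, and that alone can reduce expression and cost around three quarters of the activity. Equal loading does not protect me, because a microgram of protein need not be a microgram of activatable zymogen. Poor yield together with poor specific activity points me toward the scaffold.

I will put the complete native propeptide back between the signal peptide and each site, keeping the PSA cut exactly at the start of mature trypsin and the tag at the far end. Old and new versions will be expressed in parallel, with one column for yield and another for activity per milligram. This rescue has little evidence across different sites, so I need those pairs.

Assays will be free of serum, which can inhibit PSA, and of enterokinase, which would activate the rebuilt proteins. Once time courses show the plateau, I will compare treated-to-untreated Vmax ratios and verify the new N-termini. Only then will I reject anything.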